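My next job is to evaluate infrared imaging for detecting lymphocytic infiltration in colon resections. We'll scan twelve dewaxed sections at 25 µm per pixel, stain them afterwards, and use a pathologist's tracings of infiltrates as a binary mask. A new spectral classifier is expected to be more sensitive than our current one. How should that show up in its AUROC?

Turning a drawing into a mask converts "not pointed out" into "not there". Wherever that conversion is made, better detection can look like more error, because real discoveries land in territory already declared empty.

The untraced pixels are that territory. If a tenth of them were really infiltrated, a flawless classifier would reach only about 0.95, and extra sensitivity might bring no gain or even a drop. I could end up rejecting an improvement. Entire dense infiltrates can go untraced in breast tissue, though I don't know how often that happens in colon.

So the disagreements need a blind reading before I trust the mask. I'll take strongly predicted, untraced patches from both classifiers, an equal number of random patches, and some traced ones. Another pathologist will rate the shuffled crops as low, middle or high, with their origins hidden. Omitted infiltrates should rate above the random patches and alongside the traced ones. If they do, I'll recalculate with the reviewed patches corrected, and again with disputed patches excluded.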